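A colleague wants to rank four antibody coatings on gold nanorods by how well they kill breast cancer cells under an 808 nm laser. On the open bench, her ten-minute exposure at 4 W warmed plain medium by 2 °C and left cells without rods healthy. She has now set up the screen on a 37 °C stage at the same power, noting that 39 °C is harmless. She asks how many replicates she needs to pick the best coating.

Recheck the power before choosing replicates. At 37 °C, expect 4 W to harm cells by itself, obscuring differences between coatings. Tolerated power can fall roughly three- to fivefold, and her 39 °C estimate cannot exclude this, because illuminated cells may run hotter than the medium. That range rests on limited evidence, so she should expose rod-free cells on the warm stage to 0, 0.4, 0.8, 1.2, 1.6 and 2 W. She should then screen below the first decline, requiring at least 90% of matched unirradiated viability at 24 hours.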